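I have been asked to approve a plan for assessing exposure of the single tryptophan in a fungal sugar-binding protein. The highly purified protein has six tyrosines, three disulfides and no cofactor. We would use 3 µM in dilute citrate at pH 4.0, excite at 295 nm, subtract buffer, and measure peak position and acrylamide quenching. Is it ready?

I would be crediting one residue with everything above the blank, which fails if something else in the sample registers too. Bacterial growth in dark wood extract reads low for that reason, as the liquid's fading colour offsets the rising cloudiness.

The candidate here is tyrosinate, which absorbs at 295 nm and emits at 340–345 nm. Near pH 8 it probably makes some buried tryptophans look partly exposed. But that requires ionized tyrosine. At pH 4.0, even an unusually low pKa of 7 leaves only about 0.1% ionized, and neutral tyrosine is barely excited at this wavelength.

I will approve the plan as written: excite at 295 nm, subtract buffer, and interpret the peak and quenching as tryptophan's.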